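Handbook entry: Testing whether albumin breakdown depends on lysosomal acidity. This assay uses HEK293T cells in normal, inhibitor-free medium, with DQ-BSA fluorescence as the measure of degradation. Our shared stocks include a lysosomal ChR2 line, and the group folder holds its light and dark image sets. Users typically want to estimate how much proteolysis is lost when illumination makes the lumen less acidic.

1. Do not treat the ChR2 images as acidity loss. Despite conducting protons, ChR2 acidifies lysosomes unless V-ATPase is blocked, and it increases degradation.
2. Express lysosomal NpHR3.0 and stimulate at 594 nm, because this chloride pump raises pH without inhibitors.
3. Check sister cells coexpressing lysosomal pHluorin under dim 488 nm light, because the evidence is limited. They should brighten within three minutes.
4. Only then compare DQ-BSA with identically illuminated tag-only cells, which control for light. Expect less degradation, although voltage and chloride changes may also contribute.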